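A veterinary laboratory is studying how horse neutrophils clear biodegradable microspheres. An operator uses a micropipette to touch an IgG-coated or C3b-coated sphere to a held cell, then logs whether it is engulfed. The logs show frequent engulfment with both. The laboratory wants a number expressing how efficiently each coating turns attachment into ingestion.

Rank the coatings in shaken suspensions by the fluorescence that survives external quenching, keeping pipettes for mechanics. Imposed encounters can flatter weak opsonins, though horse cells need their own side-by-side check.

Suppose free mixing leaves a fraction f of cell-associated fluorescent spheres inside, with brightness unchanged. Let U be the background-subtracted mean signal of all cells. An impermeant quencher, added on ice, spares internal spheres and dims external ones to a proportion r, measured on free spheres. The mean becomes Q = Uf + Ur(1 − f). Hence f = (Q/U − r)/(1 − r), which you compare within each horse.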